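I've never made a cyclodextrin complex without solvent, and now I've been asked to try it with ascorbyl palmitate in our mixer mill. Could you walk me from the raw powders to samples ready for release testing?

I'd start with hydroxypropyl-beta-cyclodextrin, which gives a more soluble product than native beta. The main risks are oxidation and waxy caking. Even brief, cooled milling can degrade a fragile compound, probably through heat and shear at ball impacts, so check how yours fares.

1. Dry the cyclodextrin under vacuum at 40 to 50 °C overnight.
2. Weigh a 1:2 drug-to-cyclodextrin molar blend, about 130 mg and 870 mg, adjusting for your grade's molecular weight. Try 1:1 too if loading matters. Keep an unmilled blend as a control.
3. Load 1 g into a 25 mL zirconia jar with two 10 to 12 mm balls, ideally under nitrogen. Avoid steel, since iron promotes oxidation. Balance the mill.
4. Mill at 20 to 25 Hz in five-minute bursts with five-minute rests, scraping as needed. Compare 5, 15, 30 and 60 minutes of milling. If it smears, chill the sealed jar, letting it warm before opening.
5. Sieve through 250 micrometres and store cold in amber vials over desiccant.
6. Assay by HPLC against the blend, then check diffraction or DSC. Choose the shortest time giving little crystallinity and at least 95% recovery. Amorphisation alone proves neither inclusion nor intact drug. If recovery is low, assay a jar rinse for stuck drug and mill more gently. Failing that, ask whether freeze-drying or spray-drying is acceptable.
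7. Weigh triplicate release samples by assayed content, alongside the blend and pure drug.

Ascorbyl palmitate oxidises in solution too, so use degassed medium with a little EDTA, add surfactant if needed for sink conditions, and analyse promptly.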